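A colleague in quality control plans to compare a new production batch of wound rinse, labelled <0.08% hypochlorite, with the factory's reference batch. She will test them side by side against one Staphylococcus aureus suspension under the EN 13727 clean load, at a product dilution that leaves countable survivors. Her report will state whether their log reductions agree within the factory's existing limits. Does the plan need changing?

Her report compares one batch with another and says nothing about performance in wounds. For that purpose she needs fixed, repeatable conditions, which the clean load provides. Leaving countable survivors is also sensible, since two sets of empty plates could conceal a difference in strength.

The same load would mislead if she were estimating activity in acute exudate. For this type of rinse it inflates killing by around 3–5 log10 against exudate diluted to the same extent, while albumin with erythrocytes gives too little killing even though its protein level is similar to exudate's. That question calls for bacteria suspended in peptone broth with low albumin, at 2 g/L peptone and 0.3 g/L albumin after mixing.

Here, both batches face the same organic load, and only the difference between them is being interpreted. Introducing broth would also move the assay away from the conditions to which the factory's limits apply.

She should hold the inoculum, albumin, dilution, temperature and contact time constant, and include her normal controls. I approve the comparison under the clean load.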